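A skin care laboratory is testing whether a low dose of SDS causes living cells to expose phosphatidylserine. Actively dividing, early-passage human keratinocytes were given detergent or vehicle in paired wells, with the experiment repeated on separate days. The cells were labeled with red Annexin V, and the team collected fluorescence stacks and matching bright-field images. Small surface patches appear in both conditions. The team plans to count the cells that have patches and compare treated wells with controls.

A patch count can be derived by asking what contributes to it. Let S be the set of cells stained at permanent division scars, and let E be the set with a patch anywhere else. Counting every positive cell measures

P(positive) = P(E) + P(S but not E).

The last term causes trouble in budding yeast. Their bud scars can bind Annexin V without injury, and a treatment can change how many cells bear scars. Recovering P(E) then takes a Calcofluor white co-stain, with patches on chitin rings removed and those on chitin spots preserved.

Human keratinocytes do not bud and have no cell wall. The set S is empty, so P(positive) = P(E), and a chitin stain would contribute nothing. Mammalian cells can have other background patches, as senescent fibroblasts appear to, but these cultures are young and the vehicle wells measure their baseline. The team's plan is therefore sound.

1. Code the images so that the scorer does not know the treatment, and choose one intensity threshold for each day's paired wells.
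2. Inspect the entire stack for each cell, using bright field to judge its outline and condition.
3. Assign each cell to one of four classes: unstained, patchy, uniformly stained or lysed. A cell with several patches counts once, and no patch is excluded for its position on the surface.
4. For each well, compute F = 100 × (patchy cells) / (all cells scored). Give the uniformly stained and lysed fractions separately.
5. For each day, compute D = F(SDS) − F(vehicle). Report the mean of D with a confidence interval, treating days as the replicates.

A reliably positive D means that SDS increases the fraction of cells with local phosphatidylserine exposure, which is what the laboratory asked. The number describes the cells at the time of labeling and does not count all those that were ever wounded.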